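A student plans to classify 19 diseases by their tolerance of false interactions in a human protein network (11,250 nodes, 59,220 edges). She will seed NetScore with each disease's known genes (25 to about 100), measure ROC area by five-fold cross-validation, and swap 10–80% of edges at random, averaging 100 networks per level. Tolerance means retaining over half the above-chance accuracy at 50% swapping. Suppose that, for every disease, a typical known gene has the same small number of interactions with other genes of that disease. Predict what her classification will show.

NetScore recovers a hidden gene mainly through short paths to seeds. If each gene has k partners in its own disease, cross-validation leaves about 0.8k as seeds, and 50% swapping leaves about 0.4k. Neither number depends on how many genes the disease has.

Larger diseases might nevertheless seem tolerant because they supply more seeds. The mean degree is about 10.5, so with 20 to 80 training seeds a random protein has roughly 0.02 to 0.07 seed neighbors by chance. Both values are well below the surviving signal of 0.4 to 0.8 for k of one or two. Extra seeds therefore add a little background without giving each hidden gene more true links. Two-step neighborhoods begin to saturate with many seeds, which, if anything, slightly penalizes large diseases.

The threshold matters more. With Poisson-distributed links, the chance of having at least one seed neighbor falls from roughly 0.55 to 0.33 for k of one, and from 0.80 to 0.55 for k of two. That suggests retention of about 60–70%, or nearer 50% if every gene has exactly one link. Indirect paths decay faster, while any advantage from high degree survives degree-preserving swaps. Diseases close to the cutoff could thus fall on either side, especially those with few genes.

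The classification should show broadly similar tolerance across all 19 diseases, with most or all probably retaining somewhat over half their above-chance accuracy. Seed-rich diseases should not be systematically more tolerant, and any split is likely to reflect scatter around the cutoff.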